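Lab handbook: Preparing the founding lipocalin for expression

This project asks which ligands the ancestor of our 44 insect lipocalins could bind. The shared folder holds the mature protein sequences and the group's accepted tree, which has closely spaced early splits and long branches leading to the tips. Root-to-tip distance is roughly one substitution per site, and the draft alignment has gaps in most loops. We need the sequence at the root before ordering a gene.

1. Align with MAFFT L-INS-i (`--localpair --maxiterate 1000`). For divergent, gappy, single-domain families, it tends to recover the root better than phylogeny-aware programs do.
2. Do not give our tree to PAGAN or Clustal Omega for this job. Although that seems sensible and helps most nodes, even a correct guide tree can degrade their deepest ancestors. If you need either program, let it build its own.
3. Prepare a second alignment in PRANK with our tree, because PRANK gains from it at every depth.
4. Leave both alignments untrimmed, since a deleted column cannot contribute an ancestral residue. Run marginal reconstruction with likelihood-based indel inference, always on the accepted tree.
5. Record differences between the roots as uncertain, because they depend on the aligner.
6. Hold the order if a root is much longer than the other candidate or modern lipocalins. Splitting homologous residues across columns probably creates false residues, and appears more harmful than merging unrelated ones.

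This advice comes from simulations only. Check close calls by simulating on our tree and seeing which pipeline best recovers the known root.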